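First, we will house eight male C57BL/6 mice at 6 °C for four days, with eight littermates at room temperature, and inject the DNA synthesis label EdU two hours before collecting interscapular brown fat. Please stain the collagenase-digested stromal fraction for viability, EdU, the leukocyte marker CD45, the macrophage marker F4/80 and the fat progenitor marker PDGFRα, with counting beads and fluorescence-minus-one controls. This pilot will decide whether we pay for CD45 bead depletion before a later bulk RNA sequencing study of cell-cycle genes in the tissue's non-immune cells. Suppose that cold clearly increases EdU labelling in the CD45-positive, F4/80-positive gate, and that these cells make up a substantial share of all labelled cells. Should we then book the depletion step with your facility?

EdU in the macrophage gate could come from cells dividing in the fat or from monocytes labelled in the marrow that then moved in. Two hours is too short for many marrow cells to finish DNA synthesis, divide, enter the blood and settle in tissue, so local replication is much more likely. The distinction also hardly affects the purchase, because any cycling leukocyte in the digest would add cell-cycle transcripts to the bulk RNA.

Could macrophages look labelled because they have eaten dividing cells? Those cells would have to take up EdU, die and be engulfed within the same two hours, which is unlikely to account for a substantial share of all labelled events. Autofluorescence is another candidate, since macrophages are bright and cold could change their contents. The fluorescence-minus-one control for EdU would show that background, though, and the viability stain excludes sticky dead cells.

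A more consequential possibility is that dividing progenitors are stuck to macrophages or their fragments, since beads would then remove the very cells of interest. Ordinary singlet gating excludes most pairs, and the panel already includes PDGFRα, so progenitors carrying borrowed markers would appear as triple-positive events. Nothing described suggests that they dominate, and macrophages are well able to divide within adipose tissue.

I also wonder whether the increase could be merely proportional, caused by other populations shrinking or digesting differently after cold. The counting beads give absolute recovered numbers, and the labelled fraction within the macrophage gate does not depend on how many other cells are present. More importantly, the later sequencing will sample this same kind of digest. If macrophages make up much of its cycling population, their transcripts could create or inflate an apparent cold response in the non-immune cells, and bulk sequencing could not tell the sources apart.

Yes, with that result I would book the CD45 depletion as planned. I am confident that the pilot would have shown a real source of contamination that this step removes.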